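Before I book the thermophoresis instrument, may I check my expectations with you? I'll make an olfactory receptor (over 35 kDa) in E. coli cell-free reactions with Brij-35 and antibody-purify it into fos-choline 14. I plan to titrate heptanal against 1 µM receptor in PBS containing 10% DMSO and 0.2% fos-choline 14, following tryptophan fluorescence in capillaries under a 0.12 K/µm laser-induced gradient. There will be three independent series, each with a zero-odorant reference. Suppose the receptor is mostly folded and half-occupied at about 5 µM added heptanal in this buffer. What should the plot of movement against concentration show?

The amounts are the best guide here. Your 0.2% fos-choline 14 is about 5 mM, giving roughly 50 µM micelles. Heptanal could in principle change movement by altering those micelles or the solvent, but at 5 µM there is only one odorant molecule per thousand detergent molecules, or at most one per ten micelles. That is far too little to change viscosity or micelle structure appreciably. Such effects become plausible at hundreds of micromolar and would tend to give continuing drift, with no plateau at low doses. Keep DMSO identical in every capillary, since a mismatch could matter more. A denatured-receptor titration would be a useful confirmation of specificity.

Ligand depletion is also small. At half occupancy, 1 µM receptor takes up about 0.5 µM heptanal, a tenth of the total. Micelles will hold some too, but your 5 µM figure already includes both effects. Binding should equilibrate within minutes, and the gradient warms the spot by only several degrees during the tens of seconds needed for measurement.

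I would expect a saturating sigmoid against log heptanal concentration, centred near 5 µM, with most of the change between about 0.5 and 50 µM and a Hill slope near one. Its direction and size depend on how binding changes the receptor's conformation and hydration, since the added mass is negligible, and the amplitude may be modest. Go ahead and book, span roughly 0.05 to 200 µM using fresh, capped dilutions, and report the midpoint as an apparent affinity in this buffer.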